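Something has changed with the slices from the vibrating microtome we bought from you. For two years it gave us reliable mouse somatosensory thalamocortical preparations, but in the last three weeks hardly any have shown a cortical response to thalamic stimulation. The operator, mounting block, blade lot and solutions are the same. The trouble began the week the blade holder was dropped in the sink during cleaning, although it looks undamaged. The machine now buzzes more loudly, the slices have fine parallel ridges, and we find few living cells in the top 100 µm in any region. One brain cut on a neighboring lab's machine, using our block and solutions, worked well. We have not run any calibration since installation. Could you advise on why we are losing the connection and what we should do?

The most likely cause is that the fall bent or misaligned the blade holder, making the blade vibrate vertically. Even invisible distortion can produce the buzzing, ridges and dead surface tissue you describe. Thalamocortical axons weave through the slice's depth, so damage from both faces readily breaks the connection. Your success on the neighboring machine also points to the instrument.

Please pause experimental cutting. With the power off and blade removed, check the holder for debris, corrosion and loose screws, then reseat it as the manual describes. Fit a new blade, confirm the clearance angle and, if your model supports it, run the vertical vibration calibration at your usual amplitude. Aim for the manual's tolerance, typically about 1 µm or less. If you lack the measuring device, we can discuss arranging that check.

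If it will not calibrate, drifts or still buzzes, the holder should be replaced rather than straightened. Noise that persists with a new, calibrated holder means the drive needs servicing. Send us the model, serial number, any readings and a photograph of the ridges so we can identify the part or repair.

Before using another animal, cut an agarose block and confirm the ridges are gone. Your neighbor's machine is the best stopgap. Afterward, recalibrate following any knock and ideally at each blade change.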